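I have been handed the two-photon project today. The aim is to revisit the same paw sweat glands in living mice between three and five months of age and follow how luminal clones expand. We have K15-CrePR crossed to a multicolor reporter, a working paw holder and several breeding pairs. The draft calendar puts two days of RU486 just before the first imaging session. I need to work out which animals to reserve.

I first need to know which cells will carry a color when imaging begins. In an adult gland, this driver marks myoepithelial cells too. A two-day pulse might make labeling sparse, but it will not make it luminal. I could end up recording slow-cycling myoepithelial cells as luminal clones that never expand. A different microscope does nothing to change where Cre acted.

So I need newborn litters. I will pilot a pup dose, give it daily on postnatal days 5 through 9, and wait until three months to image, with no booster. Clones may grow during that wait, so I will measure expansion from the first session.

On day 22, I will stain littermates' paws for K18 and p63 and count confocal stacks. Labeled myoepithelial cells divided by all labeled coil cells should be near zero in each mouse, with luminal labeling clearly above background. Separately housed vehicle litters will track leak through five months.

Other groups' experience is mixed, so I will check the window against an adult-induced pilot carrying this same reporter.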